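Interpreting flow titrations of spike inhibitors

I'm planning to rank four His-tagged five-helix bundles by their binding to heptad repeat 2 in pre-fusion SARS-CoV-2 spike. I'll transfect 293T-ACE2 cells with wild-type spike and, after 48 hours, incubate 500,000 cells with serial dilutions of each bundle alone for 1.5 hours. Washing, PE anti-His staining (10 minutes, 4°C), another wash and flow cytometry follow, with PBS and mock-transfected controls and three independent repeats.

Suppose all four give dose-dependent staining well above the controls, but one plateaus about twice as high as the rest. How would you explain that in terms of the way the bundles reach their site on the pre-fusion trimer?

The obvious reading is that the brighter bundle reaches more sites. A plateau reflects how much label is retained at saturation, so one bundle might fit onto two HR2 segments per trimer while the others fit onto only one.

That requires the stained spike to be pre-fusion, and your cells express ACE2. Over 48 hours, wild-type spike will meet its receptor, shed S1 and fuse neighbouring cells into syncytia. Adding the bundles alone doesn't avoid triggering, because the trigger has been present throughout. The cells that reach the cytometer will carry a mixture of untriggered, receptor-engaged, partly refolded and post-fusion spike.

A little post-fusion spike would matter less, since its HR2 is largely packed against its own HR1. Here, however, triggering is continuous, and it supplies the intermediates that five-helix bundles are designed to capture. These could account for much of the staining, and better capture of them could produce a twofold difference. Neither PBS nor mock-transfected cells would reveal this.

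The higher plateau therefore can't be assigned to better access on the pre-fusion trimer, and the staining doesn't establish that any of the four binds that state. Repeat the titrations in 293T cells without added ACE2, ideally including pre-fusion-stabilized spike, with soluble ACE2 added to wild-type spike as a triggered comparison. An access explanation becomes worth pursuing if the difference persists on untriggered spike and the four His tags are detected equally well.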